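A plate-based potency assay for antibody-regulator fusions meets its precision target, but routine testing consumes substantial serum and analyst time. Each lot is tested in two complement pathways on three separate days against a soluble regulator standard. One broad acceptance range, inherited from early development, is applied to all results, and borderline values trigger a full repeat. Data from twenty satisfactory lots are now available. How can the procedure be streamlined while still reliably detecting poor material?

Replace the shared range first, since it can fail good lots and pass damaged ones. Fusions carrying two CR1(1-10) units can be about twice as potent per mole as the monomer in the classical pathway but 6 to 12 times in the alternative, probably by bridging clustered C3b. Other regulators may differ, so use your own ratios.

1. Set product-specific and pathway-specific limits from the twenty lots, using the mean log potency ratio plus or minus three standard deviations.
2. Estimate within-day and between-day variance, then check whether one or two days would have given the same decisions. This is probably the biggest saving.
3. Keep both pathways unless one detects no distinct defects. A classical result alone can miss lost bivalency.
4. Qualify a fusion lot as the reference, bridged to the soluble standard in each pathway with limits rescaled, and include a trended control.
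5. Replace borderline repeats with a predefined rule for adding runs and averaging all valid results.
6. Challenge the shortened procedure with stressed and clipped material and samples at 50% and 70% potency, since good lots cannot demonstrate detection of bad ones.

Adopt it through change control if it reliably rejects those that should fail.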